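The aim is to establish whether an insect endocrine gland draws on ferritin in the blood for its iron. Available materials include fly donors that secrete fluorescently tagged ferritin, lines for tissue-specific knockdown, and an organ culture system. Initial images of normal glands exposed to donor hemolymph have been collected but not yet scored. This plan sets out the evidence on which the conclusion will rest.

The primary endpoint will be rescue of iron-starved glands whose vesicle transport is normal. Images lacking tagged ferritin will be classed as inconclusive. Dividing a few tags by thousands of iron atoms leaves about a thousandth of the label that transferrin would carry per atom, and tagging might itself hamper entry.

Glands with AGBE knocked down will be cultured with hemolymph for an initial 24–48 hours. Rescue is defined as a decline in both red heme-precursor fluorescence and Alas transcript against medium alone. Fat body co-culture should produce it, whereas trafficking-impaired Evi5-deficient glands should resist it.

Attribution to ferritin will require three findings. Hemolymph must rescue when donors eat added iron but not when they eat a chelator. It must still work after transferrin-1 knockdown, verified by the failure of those donors' fat bodies to rescue. Ferric ammonium citrate must not reproduce the effect.

As corroboration, injected intact, loaded ferritin should outperform empty ferritin, denatured ferritin, free iron and buffer. Conclusions will remain indirect, leaving endocytosis, other carriers and the behavior of healthy glands unresolved.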